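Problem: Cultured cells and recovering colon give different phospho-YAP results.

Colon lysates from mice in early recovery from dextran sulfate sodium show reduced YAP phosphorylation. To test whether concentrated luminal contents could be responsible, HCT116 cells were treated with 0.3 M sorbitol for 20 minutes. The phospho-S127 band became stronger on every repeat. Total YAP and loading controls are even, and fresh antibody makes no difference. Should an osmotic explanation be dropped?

Repeat the experiment at 0.1 M sorbitol before dropping the idea. YAP's response changes direction with osmotic intensity. Standard doses of 0.2 M and above activate LATS and increase inhibitory phosphorylation, whereas about 0.1 M decreases it and turns on target genes. A blot at 0.3 M therefore cannot predict what milder stress does.

1. Match the tissue. Colonic contents gain roughly 100 mOsm/kg early in this recovery, equivalent to 0.1 M sorbitol. For another injury, take osmometer readings at several stages. Injured minus uninjured osmolality in mOsm/kg gives the approximate sorbitol addition in mM.

2. Prepare 1 M sorbitol in medium and add 222 µL to a well holding 2 mL. Give controls 222 µL of plain medium, and lyse after 20 minutes. Keep this dose even if the effect is faint, since doubling it may flip the result.

3. Blot for phospho-S127 and phospho-S381, expecting both to drop relative to total YAP. Confirm activation by looking for more CTGF and CYR61 mRNA in parallel wells.

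4. Find where your cells switch. Test 0, 0.05, 0.1, 0.2 and 0.4 M at one density and time point, then vary the time separately. The top dose should increase phosphorylation. The crossover probably lies between 0.1 and 0.2 M, but it is unmapped.

5. Test the mechanism. OXSR1 acts downstream of the osmosensor WNK and restrains Hippo kinases through RhoB and F-actin, so its knockout should eliminate both the drop and the gene induction. NLK can drive transient nuclear entry at high doses, but its knockdown should spare the drop.

The mild response has limited support and results from other labs are mixed, so let your dose series decide whether it holds in your cells. Recheck it for primary epithelium, other solutes or longer exposures. Even if the cultures agree with your tissue, the link to luminal osmolality in animals remains correlative.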